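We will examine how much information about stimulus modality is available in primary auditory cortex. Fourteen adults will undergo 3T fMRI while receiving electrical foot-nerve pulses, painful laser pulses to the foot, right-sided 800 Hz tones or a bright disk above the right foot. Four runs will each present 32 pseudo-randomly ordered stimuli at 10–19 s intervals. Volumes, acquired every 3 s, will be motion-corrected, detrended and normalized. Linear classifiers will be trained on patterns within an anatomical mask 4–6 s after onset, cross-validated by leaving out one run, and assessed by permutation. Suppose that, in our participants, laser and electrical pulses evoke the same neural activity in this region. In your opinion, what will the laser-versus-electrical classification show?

A classifier can use any reproducible difference between images, so identical neural activity implies chance performance only if nothing else in the mask tracks the stimulus.

Head movement is one candidate, since a painful pulse might provoke a flinch, and realignment leaves some artefact behind. To be decoded, however, that artefact must differ between the two stimuli, recur with a similar pattern across runs and survive to the sampled volume. Brief foot stimuli should produce mostly small, variable movements within the first second or so. By 4–6 s these have usually ended, and with a 3 s repetition time, most spin-history disturbance recovers between volumes. Sustained, stereotyped displacement could matter, but it is unlikely and would show in stimulus-locked realignment parameters.

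Pain could also alter breathing or blood pressure. Yet both stimuli are brief and arousing, so only the difference between their systemic effects counts. That difference should be small and diffuse, with the carbon dioxide component arriving mostly after the sampling window.

The likeliest result is therefore accuracy near 50%, with individual participants scattered on either side and no significant group effect by permutation. Auditory cortex may respond strongly to both stimuli, but a shared response gives the classifier nothing to separate.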